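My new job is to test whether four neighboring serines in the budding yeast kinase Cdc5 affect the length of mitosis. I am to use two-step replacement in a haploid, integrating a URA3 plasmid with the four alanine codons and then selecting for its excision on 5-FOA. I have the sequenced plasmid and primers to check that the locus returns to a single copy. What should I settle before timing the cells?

I need each final strain's sequence, since marker loss and PCR won't read my four codons. In budding yeast, dispersed CDC24 substitutions integrated into a heterozygous deletion diploid can lose one or both of their two most 5′ changes despite passing marker and PCR checks. That effect isn't established for my gene or a tight cluster, but excision can itself restore wild type.

I'll sequence the whole allele from each excised haploid's genomic DNA, compare it with the plasmid, and time only strains carrying all four alanines.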